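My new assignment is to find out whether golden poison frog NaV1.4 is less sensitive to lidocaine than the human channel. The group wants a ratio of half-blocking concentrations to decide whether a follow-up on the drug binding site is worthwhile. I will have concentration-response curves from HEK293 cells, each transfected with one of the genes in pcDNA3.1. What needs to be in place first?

My ratio depends on intact plasmids. Human NaV1.4 clones without special recoding, but the frog gene recombines in E. coli, and ordinary codon optimization doesn't cure it. A maximally divergent coding sequence is stable and functional, although the mechanism remains open.

I'll digest and fully sequence large preparations, including some from a strain for unstable DNA at 30 °C. If the frog construct alone rearranges even there, I'll order the same protein encoded with as many base changes as possible, decline automatic optimization, and recheck the regrown plasmid before applying any lidocaine.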